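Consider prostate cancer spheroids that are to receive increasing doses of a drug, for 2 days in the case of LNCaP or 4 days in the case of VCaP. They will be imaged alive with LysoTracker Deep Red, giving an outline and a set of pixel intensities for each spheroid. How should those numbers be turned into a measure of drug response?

Total fluorescence equals area multiplied by mean intensity. Expecting stressed cells to stain more brightly considers only the second factor. A drug that limits growth reduces the first relative to controls, so the total can drop even without killing. ATP likewise depends on how much living material remains. Under these conditions, total fluorescence does fall with dose, usually alongside ATP.

If both report viability, their ratio should be constant. Therefore, treat one dose series for your intended time, stain at 20 nM for about 8 hours, image, and assay the same wells for ATP. Use total fluorescence as your viability proxy if the ratio holds steady, and choose another measure if it doesn't.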